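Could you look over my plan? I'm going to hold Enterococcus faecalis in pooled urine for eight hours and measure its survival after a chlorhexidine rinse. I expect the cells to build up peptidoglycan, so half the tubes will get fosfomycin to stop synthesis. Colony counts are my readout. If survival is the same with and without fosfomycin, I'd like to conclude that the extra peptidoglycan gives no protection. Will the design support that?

It will only if you also measure peptidoglycan. Appropriate inhibitors can leave a wall polymer elevated, as targocil does with teichoic acid in serum-held S. aureus USA300. For fosfomycin in urine, that is a risk to check.

Quantify peptidoglycan from equal numbers of starting, urine-only and treated cells. If urine raises it, calculate (treated − starting)/(urine-only − starting). A value near zero, with pre-rinse viability maintained, lets unchanged survival count against the extra material, though not the existing wall. If peptidoglycan stays high, find an inhibitor that passes before concluding anything.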